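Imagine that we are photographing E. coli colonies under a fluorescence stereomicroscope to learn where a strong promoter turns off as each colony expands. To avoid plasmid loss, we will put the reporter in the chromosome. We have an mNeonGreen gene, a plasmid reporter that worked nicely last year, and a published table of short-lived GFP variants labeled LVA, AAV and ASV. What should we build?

Many of you will choose AAV. Those labels denote degradation tags, with LVA fastest and ASV slowest, and the middle feels safe. But the table mostly describes GFP made from plasmids. With only one gene copy, AAV can leave you with no detectable signal, even from a strong promoter. Proteases probably consume the small supply before it has time to become fluorescent.

So build the ASV version first. Your choice of protein makes this especially sensible, because mNeonGreen is unusually sensitive to tags. Expect ASV to cost somewhat less than half your brightness and give a half-life of about an hour. Other proteins will generally fade more slowly. If you want to try a faster tag, build it in parallel.

Next, make sure your host has ClpXP, since neither ASV nor AAV works without that protease. Put an untagged reporter at the same locus, and photograph both strains beside nonfluorescent colonies with identical settings. You may have little signal to spare. If the tagged reporter is dark while the untagged one glows, suspect too much degradation, and increase expression or use a weaker tag.

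Then measure the decay yourself. Take liquid cultures, check that they are sensitive to chloramphenicol and spectinomycin, and add both to halt translation. Read every ten minutes for three hours. Remove background, divide by optical density, and find when the tagged-to-untagged ratio reaches half its starting value. Do this for growing and stationary cells, because a colony contains both. Finally, impose a shutoff you understand and make sure your camera sees it.

Please take those controls seriously. This advice rests on limited evidence, and not every lab finds the same thing. In particular, do not assume that the long-starved center of an old colony clears protein as fast as its edge.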